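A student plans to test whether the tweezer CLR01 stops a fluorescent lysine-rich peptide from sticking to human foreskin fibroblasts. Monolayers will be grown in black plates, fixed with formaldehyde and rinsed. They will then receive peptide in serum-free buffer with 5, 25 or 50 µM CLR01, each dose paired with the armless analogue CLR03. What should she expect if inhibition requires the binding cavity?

The design relies on a comparator being inert at high concentration. A comparator that lowers the signal by some separate route makes the test compound look weaker. This pair can behave that way in living, serum-free fibroblasts, where a day with CLR03 above 16.7 µM reduces viability although CLR01 is tolerated. Control wells can then lose signal as their cells sicken.

That route requires cells that are alive when the compound arrives. These monolayers are fixed beforehand, so they have no viability to lose, and the ceiling for live cultures does not apply.

She should expect fluorescence to fall as CLR01 rises and to stay roughly level with CLR03. She can keep all three matched doses and read the gap within each pair in the ordinary way.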